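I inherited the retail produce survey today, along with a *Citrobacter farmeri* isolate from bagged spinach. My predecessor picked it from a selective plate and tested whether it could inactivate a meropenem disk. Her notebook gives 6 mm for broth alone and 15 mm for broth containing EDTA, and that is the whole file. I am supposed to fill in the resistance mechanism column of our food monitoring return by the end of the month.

I need independent evidence of enzyme class first. I'll rerun the assay with imipenem, with and without relebactam, against serine and metallo-β-lactamase controls. A rescued zone would favor a serine enzyme. I'll also get carbapenem MICs and carbapenemase PCR.

Her zones cannot decide this, because so many cells could destroy meropenem with a feeble chromosomal enzyme, and EDTA might just stall them. That idea rests on slim evidence from *C. sedlakii*.

Nor can I rule out a metallo-enzyme on low MICs, negative PCR and ceftazidime-avibactam susceptibility. The column stays "unconfirmed" until inhibitors or sequencing resolve it.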